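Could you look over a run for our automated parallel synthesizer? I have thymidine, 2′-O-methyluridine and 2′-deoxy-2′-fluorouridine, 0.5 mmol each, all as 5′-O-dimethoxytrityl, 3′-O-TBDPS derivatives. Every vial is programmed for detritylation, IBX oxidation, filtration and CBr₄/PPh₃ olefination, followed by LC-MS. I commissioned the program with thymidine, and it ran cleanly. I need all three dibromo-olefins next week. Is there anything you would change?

Benzoylate both uridines at N3 before loading them, while the trityl still masks the alcohol. Use benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine at room temperature for 3–4 hours, work up, and confirm loss of the imide NH. Thymidine can go in unchanged, but it is a misleading guide. Unprotected, these uridines tend to give a polar dead end that longer or hotter cycles cannot rescue, possibly because uracil attacks the aldehyde. Once they are protected, expect roughly 50% across oxidation and olefination. Try one vial first.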